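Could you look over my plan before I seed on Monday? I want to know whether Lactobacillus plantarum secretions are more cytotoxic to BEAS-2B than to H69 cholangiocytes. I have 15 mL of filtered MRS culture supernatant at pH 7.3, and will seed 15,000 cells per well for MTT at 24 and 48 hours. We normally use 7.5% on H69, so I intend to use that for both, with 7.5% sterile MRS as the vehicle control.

Change the dose range first. BEAS-2B can lose half its MTT signal to about 3% plain MRS in a day, roughly a tenth of what H69 requires, and to less by day two. At 7.5%, your vehicle wells would probably be too damaged to serve as a denominator. Evidence for these values is limited, so make Monday a pilot.

1. Add 80 µL of pH-matched MRS to 1,920 µL of medium. Carry 1 mL into 1 mL repeatedly until you reach 0.0625%. Do likewise with supernatant.

2. Treat both lines with both series, adding H69 doses up to 40%.

3. Convert blank-subtracted readings to percentages of untreated cells. For each time point, locate the highest broth dose that preserves about 90% in both lines. Be prepared for it to fall below 1%.

4. At or below it, divide supernatant viability by broth viability and compare the lines. Plot the underlying curves as well, since only separation between them supports a bacterial contribution.

Keep 7.5% solely as a link to your earlier H69 work.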